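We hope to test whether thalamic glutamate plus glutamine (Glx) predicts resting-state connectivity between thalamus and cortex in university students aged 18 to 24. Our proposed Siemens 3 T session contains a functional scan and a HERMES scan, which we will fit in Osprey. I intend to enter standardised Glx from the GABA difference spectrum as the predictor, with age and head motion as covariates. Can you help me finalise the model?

Settle the predictor first. In the young adult thalamus, Glx from HERMES, whether difference or sum, does not reliably put people in the order that conventional short-echo-time PRESS does. Standardising preserves the order, so your connectivity association could not be assumed to hold for PRESS. Add 35 ms PRESS in the same voxel, which takes about two minutes plus setup and a water reference. Agreement varies between labs, so check yours with Spearman correlations and confidence intervals for each HERMES estimate against PRESS. Then fit your model with PRESS Glx as its primary predictor.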